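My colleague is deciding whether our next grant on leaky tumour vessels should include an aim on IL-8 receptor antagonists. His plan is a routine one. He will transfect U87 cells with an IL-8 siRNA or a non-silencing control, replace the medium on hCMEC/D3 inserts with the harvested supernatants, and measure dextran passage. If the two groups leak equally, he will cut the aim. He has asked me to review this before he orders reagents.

The leak in these inserts will come from endothelial cells responding to everything U87 cells secrete, including the IL-8 left after silencing. That mixture is potent enough to activate ERK in hCMEC/D3 cells even at 1:50. Used neat, it may produce similar leak in both groups, and he could cut a sound aim.

My main request is that he compare both supernatants undiluted and at 1:20 in the same run. At 1:20, IL-8 knockdown reduces the induced permeability, prevents VE-cadherin redistribution and partly lowers phospho-ERK. The evidence that these effects vanish in neat medium is thin, and running both strengths will show whether they do in his hands.

He should use several independent siRNAs, match producer cell numbers and confirm IL-8 depletion by ELISA. He should then split each supernatant, leaving one portion neat and mixing one volume of the other with nineteen volumes of serum-free medium. Both go onto starved monolayers, alongside a serum-free baseline. He can read passage of 40 kDa FITC-dextran, at 1 mg/mL, after 1 hour. Both strengths belong in the proposal.

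A clear reduction with neat medium is enough to keep the aim.

If the gap appears only after dilution, he should work there and add recombinant IL-8 back to its concentration in diluted control medium. Silencing might have weakened secretion generally, and a return to control leak would tie the gap to IL-8 at that dose.

If neither strength shows a gap, the first thing to try is adjusting the dilution until control leak is partial. Failing that, he should preincubate the medium with an IL-8 neutralising antibody at 2 µg/mL, which reduces these cells' response to U87 medium.

He should keep the aim if the neat comparison, the add-back or the antibody implicates IL-8, and cut it only if this whole sequence gives it no support.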